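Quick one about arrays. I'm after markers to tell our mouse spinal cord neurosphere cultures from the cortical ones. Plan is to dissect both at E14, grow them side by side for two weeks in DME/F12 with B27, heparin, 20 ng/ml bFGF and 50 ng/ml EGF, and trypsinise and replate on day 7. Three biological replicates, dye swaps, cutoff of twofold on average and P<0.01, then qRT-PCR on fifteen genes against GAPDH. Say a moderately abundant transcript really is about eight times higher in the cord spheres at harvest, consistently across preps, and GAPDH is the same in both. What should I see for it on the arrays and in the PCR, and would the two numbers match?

Let's start with the true eightfold difference, which is three log2 units, and follow it through each instrument. On the array, background and nonspecific binding add signal to both channels. If we have 800 units against 100 and add an illustrative 50 to each, we read about 5.7-fold. A moderately abundant transcript should be clear of both the noise floor and saturation, so we expect some compression but no disappearance.

Now suppose we ended up with a wrong answer despite tidy replicates and dye swaps. Which step would they miss? One is probe specificity, since a probe that also binds a related transcript misleads identically every time. To drag eightfold below twofold, though, the shared signal must exceed six times the true cortical signal. That can happen for an individual probe in a close gene family, but it is unlikely for a typical one, and specific PCR primers would expose it.

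The other is PCR efficiency, which a steady GAPDH cannot vouch for. At 90% efficiency, eightfold gives about 3.2 cycles, which we would read as roughly 9.4-fold if we assumed perfect doubling. That shifts the number a little, and a dilution curve corrects it.

We might also wonder whether two weeks in growth factors, with trypsinisation, erodes regional identity. It can alter it, but our eightfold difference is present at harvest, and we want markers for the cultures themselves, so that changes nothing here.

So we should see the transcript higher in cord on the arrays, roughly three- to sixfold, with the colours reversing on dye swap. It should clear twofold and, given consistent preps, probably P<0.01. In the PCR, cord should cross threshold about three cycles earlier after GAPDH normalisation, giving close to eightfold. The numbers should agree in direction, with the array usually lower and the PCR the better estimate of size.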